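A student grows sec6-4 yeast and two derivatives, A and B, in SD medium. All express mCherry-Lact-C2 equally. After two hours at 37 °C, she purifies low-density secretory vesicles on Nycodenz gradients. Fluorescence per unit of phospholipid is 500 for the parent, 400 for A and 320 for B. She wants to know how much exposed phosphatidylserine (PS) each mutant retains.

**Question 1. Why should she hesitate to report 80% and 64%?**

Those ratios include fluorescence that vesicles give even without PS. Equal probe expression does not cancel this additive background. It depends on the medium and may reach about two-thirds of the parent signal in SD, though the evidence for that size is limited.

**Question 2. What should she measure and calculate?**

She should repeat the experiment with a PS-free sec6-4 cho1Δ strain expressing the same probe, growing every culture in SD with 1 mm ethanolamine, that is, 1 millimole per litre. Relative exposure is (mutant − PS-free) / (parent − PS-free). Suppose the other readings hold and the PS-free vesicles read 300. Then A retains 100/200, or 50%, and B retains only 20/200, or 10%.

**Question 3. Could she then claim that B retains some exposed PS?**

She could only if independent preparations distinguish B from the PS-free strain, since subtraction magnifies uncertainty. Otherwise she should report no detectable exposed PS, provided the two controls are clearly separated. Her percentages also rest on unproven assumptions of equal background and a linear response.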